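A natural killer cell can stain for CD3, the classic T cell marker, after touching an activated T cell. I read today that the protein passes across during contact, so cytometrists who exclude everything bearing CD3 discard real killer cells.

I also read about nanovials, tiny open particles that each hold a cell and capture its secreted antibody. During bulk loading, antibody drifts through the shared liquid into other vials, making non-secretors look productive. In both cases, a molecule is credited to wherever it ends up.

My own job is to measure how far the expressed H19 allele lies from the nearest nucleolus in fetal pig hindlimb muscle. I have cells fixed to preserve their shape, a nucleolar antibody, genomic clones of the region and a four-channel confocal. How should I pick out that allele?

An RNA spot is the tempting choice, but RNA, like CD3 or antibody, is separable from its maker. Roughly three in four single H19 spots in this tissue are distant from both loci, probably after migrating. I could assign the gene a nucleolar association that belongs only to its transcript.

However compact, a spot tells me only where RNA is until RNA–DNA FISH ties it to a locus. I'll try nascent IGF2 RNA, which marks the paternal copy of this region, developing it with tyramide before denaturing and adding the DNA probe. I'll confirm that its spots lie within about 1 µm of a locus. Provided imprinting is independently established, I'll measure from the untagged DNA signal, presumably the maternal copy that expresses H19.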